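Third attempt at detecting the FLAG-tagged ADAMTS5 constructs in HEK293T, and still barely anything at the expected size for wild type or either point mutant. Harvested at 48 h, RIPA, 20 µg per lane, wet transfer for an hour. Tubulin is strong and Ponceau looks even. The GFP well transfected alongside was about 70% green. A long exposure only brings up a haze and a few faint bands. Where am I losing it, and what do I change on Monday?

You are most likely discarding it with the medium. ADAMTS5 is secreted, and much of it then sticks to the cell surface and matrix, so RIPA lysates can look nearly empty.

On Monday, transfect wild type and empty vector in duplicate. At 24 h, switch to serum-free medium, adding 100 µg/mL heparin to one well of each to release bound enzyme. Collect 24 to 48 h later, spin out debris, and concentrate 1 mL by TCA precipitation or a 10 kDa spin filter. Run it beside the lysates and a known FLAG-tagged protein.

- If the medium is positive, harvest that way from now on. Expect mature enzyme around 70 to 85 kDa, below the precursor, plus smaller fragments.
- If only the FLAG control shows, suspect tag loss. Furin removes a tag placed ahead of the prodomain, and C-terminal clipping can remove one at the other end. Reprobe with a catalytic domain antibody, and check the map before transfecting.
- If the FLAG control is weak too, replace the antibody or detection reagents.

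If both antibodies find nothing, sequence the whole plasmid, checking the signal peptide and tag frame, since the GFP well only shows that the cells transfect. Keep the RIPA pellet as well, and boil it in sample buffer to check for insoluble protein.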